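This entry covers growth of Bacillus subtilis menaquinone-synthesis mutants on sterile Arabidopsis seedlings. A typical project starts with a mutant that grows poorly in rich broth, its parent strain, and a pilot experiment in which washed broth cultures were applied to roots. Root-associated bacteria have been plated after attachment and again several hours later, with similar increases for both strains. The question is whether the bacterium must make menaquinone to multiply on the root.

Repeat the pilot with depleted cells before drawing a conclusion. Menaquinone acquired in broth remains in washed membranes and is recycled. An amount inadequate for broth may still support hours of growth on roots. Each twofold excess over the minimum needed there pays for roughly one doubling. Steps 2 to 4 matter most.

1. Test the mutant in defined medium with and without menaquinone. If it requires the supplement, a preculture lacking it entirely will not provide usable cells.
2. Run a concentration series, measuring yield and viability. Select a low dose that restricts yield but leaves cells viable, because the aim is to shrink the reserve without damaging the inoculum.
3. Grow mutant and parent in defined medium at both the limiting dose and an ample dose. The ample cultures reveal any effect of simply switching media.
4. Apply all four inocula to roots with and without added menaquinone. Rescue links a defect to the missing cofactor. Titrate this dose independently, since delivery on roots may take much more.
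5. Count after attachment and calculate doublings as log2(final count/attached count). Record attachment separately so that poor establishment is not mistaken for slow multiplication.
6. Sample across more generations than the pilot covered. A late plateau can reveal a reserve running out.
7. Interpret the treatments together. A rescuable defect confined to the depleted mutant suggests that carryover concealed a need for synthesis. Sustained growth matching the parent means that the deleted step is dispensable on roots.
8. If rescue fails, check delivery and starvation injury. Also compare early and late pathway mutants, because an intermediate may have its own function.

Support for this precaution comes from one other species, where carryover was inferred from growth. Treat it as an explanation to exclude. Until these controls are done, report only that no defect appeared, stating the preculture and duration.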